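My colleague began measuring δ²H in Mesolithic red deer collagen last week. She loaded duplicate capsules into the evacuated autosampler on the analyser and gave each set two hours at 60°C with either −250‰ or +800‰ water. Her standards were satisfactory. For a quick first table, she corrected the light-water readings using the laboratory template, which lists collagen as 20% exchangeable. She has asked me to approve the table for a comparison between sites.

The table needs recalculating, because the template's fraction does not match her technique. Values of 17–25% mostly trace back to offline equilibration and might be raised by re-adsorbed vapour. Her online treatment typically gives about 6%, within roughly 5–10%. Substituting half the template value would still be a high guess.

The error is large. Collagen truly at 0‰ would read about −15‰ after 6% exchange with her light water. Correcting that as though 20% had exchanged returns about +44‰.

She already has what she needs. For each deer, she should divide the difference between duplicates by 1050α to obtain f, stating the fractionation factor α. She should then use (δtotal − f × δexchangeable) / (1 − f), with δexchangeable = α(δwater + 1000) − 1000. Differences near 60–65‰ are ordinary and give her no reason to search for leaks.

There is no agreed fraction for collagen, and other laboratories' findings vary. Her own duplicates should therefore decide whether 6% holds here.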